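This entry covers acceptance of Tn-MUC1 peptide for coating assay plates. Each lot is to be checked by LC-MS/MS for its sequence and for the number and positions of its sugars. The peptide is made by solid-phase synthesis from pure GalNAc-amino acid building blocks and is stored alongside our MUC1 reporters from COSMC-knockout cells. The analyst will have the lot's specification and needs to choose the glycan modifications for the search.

Search with Tn as the only glycan.

1. Confirm from the label that the vial is the synthetic peptide, because cell-derived material is handled differently. MUC1 reporter from COSMC-knockout HEK293 cells engineered to produce core 3 contains minor glycopeptides that MS assigns as core 1 and peanut agglutinin ELISA appears to pass over. Since labs report differing outcomes, we check our reporters for site-localized Hex1HexNAc1 as well as Tn. A C1GALT1 knockout, with MS verification, is a workable source when they must lack core 1.
2. Set HexNAc (203.0794 Da) as a variable modification on serine and threonine. This peptide was built from pure GalNAc building blocks and has never met a synthase or a galactose donor, so nothing could have extended its Tn to core 1.
3. Compare the precursor mass with the specification, because this establishes the number of sugars.
4. Confirm the sequence and sites by electron-transfer fragmentation, which keeps the sugars attached to their residues.
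5. Accept the lot for plate coating when mass, sequence and sites agree with the specification.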